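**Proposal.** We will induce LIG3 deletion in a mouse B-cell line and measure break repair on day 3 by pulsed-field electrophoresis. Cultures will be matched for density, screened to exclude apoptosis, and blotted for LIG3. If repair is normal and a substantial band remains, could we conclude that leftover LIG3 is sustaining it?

**Review.** DNA fragmentation in dying cells is the obvious objection, but your screen addresses it. My concern is that detection stands in for performance, which it exaggerates whenever further steps can fail. Mosquitoes kept hot can carry malaria cysts in the gut and never become infectious.

Your band might similarly promise activity that is absent, leading you to attribute other ligases' work to LIG3. In chicken DT40 cells, extract ligation can collapse by days 2 to 3 despite a persistent band. The reason is unknown and results elsewhere are mixed, so please check your line.

Time depletion with daily plasmid end joining in whole-cell extracts. In DT40 this depends mainly on LIG3, even while LIG1 and LIG4 keep cellular repair normal. Validate it with ligase-deficient mouse extracts. If day 3 extract stays inactive at tenfold input, and purified LIG3 restores joining, treat the cells as depleted despite the band.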